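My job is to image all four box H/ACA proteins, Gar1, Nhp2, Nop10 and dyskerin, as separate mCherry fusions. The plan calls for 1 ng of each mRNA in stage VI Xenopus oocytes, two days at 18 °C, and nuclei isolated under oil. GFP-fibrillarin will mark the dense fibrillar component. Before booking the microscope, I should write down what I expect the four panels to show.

It is tempting to predict four matching pictures, since these proteins work together. But I will see only molecules made after injection, in a structure assembled well before it. In that arrangement, brightness depends on how readily old molecules give way to new ones. A component that stays put can keep its labelled copy out, while a neighbour that comes and goes is labelled well.

So the oocyte's own complexes could make some of my fusions look less nucleolar than the native proteins are. A reader might conclude that the four don't share a compartment.

Reasoning alone won't tell me which ones will suffer, but for this complex the pattern is known. Gar1 and Nhp2 should concentrate with fibrillarin. Dyskerin and Nop10 should reach the nucleus without detectable nucleolar accumulation, probably because their places are taken and seldom vacated. The evidence is qualitative, and the exchange rates are unmeasured.

I won't read those two panels as absence from the nucleolus. For dyskerin I will use embryos, where it does accumulate, starting with 100–500 pg at the two-cell stage and imaging about a day later, after gastrulation. Nop10 can go into sibling embryos as a pilot, since I don't know whether the switch will help it.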